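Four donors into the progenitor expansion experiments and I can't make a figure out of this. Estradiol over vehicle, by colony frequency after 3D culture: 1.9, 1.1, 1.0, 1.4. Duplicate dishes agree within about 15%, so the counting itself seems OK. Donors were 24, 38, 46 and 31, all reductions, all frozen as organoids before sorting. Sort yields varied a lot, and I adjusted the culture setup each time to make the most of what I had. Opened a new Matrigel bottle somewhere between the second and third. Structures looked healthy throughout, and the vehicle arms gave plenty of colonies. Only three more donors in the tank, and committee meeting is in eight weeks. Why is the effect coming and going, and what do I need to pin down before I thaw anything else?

My first suspect is the changing setup. Did you add feeders to the gels when yields were low? Irradiated fibroblasts can raise luminal progenitor frequency by themselves, lifting the vehicle baseline and masking estradiol. This may not hold everywhere, so check whether vehicle frequency rose well above input in your flat runs. Altering density or the proportion of receptor-positive mature luminal cells could also remove the effect while leaving healthy cultures.

Age is the other real candidate, because your ratios fall in exact age order: 1.9 at 24, 1.4 at 31, 1.1 at 38 and 1.0 at 46. With four donors, that could still be chance. Matrigel is less likely, since each bottle gave one response and one blank.

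Before thawing, list each run's feeders, sorted fractions, mixing ratio, density, medium and duration, and request menopausal status, parity and contraceptive use. If the weak runs had feeders or sparser seeding, blame the setup first. Also calculate total progenitors per well (frequency times cell yield), since frequency can hide expansion.

Then lock the conditions that gave 1.9, with one Matrigel lot and replicate 3D wells. Keep feeders for the colony assay only, piloting survival without them at about 50,000 progenitors per well of a 96-well plate. When yield is low, drop wells and keep the density. Include receptor staining and PGR, GREB1, H19 and ESR1 at 24 hours, and ideally day seven, to check that each culture can respond. Flat PGR alone doesn't rule that out.

If you have leftovers, rerun the 24- and 46-year-olds side by side, as a persisting gap points to donor biology. Otherwise, thaw your youngest remaining donor first, leaving time for the other two together. For committee, plot each donor's paired values, labeled by age and protocol.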